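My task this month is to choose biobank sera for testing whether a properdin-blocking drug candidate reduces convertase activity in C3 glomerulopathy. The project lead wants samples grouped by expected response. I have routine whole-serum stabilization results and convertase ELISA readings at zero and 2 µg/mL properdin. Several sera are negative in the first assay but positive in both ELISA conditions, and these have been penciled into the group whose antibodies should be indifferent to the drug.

The groups depend on correct subtypes, and the penciled samples worry me most. Properdin-inhibited antibodies look negative in whole serum yet often remain ELISA-positive at 2 µg/mL, which is below circulating levels. The drug might unmask their activity. A reduced signal cannot identify them, since independent antibodies lose binding too. I must therefore classify by function before grouping.

1. I will mix each serum, including the apparent negatives, equally with normal serum to restore C3. I will assemble convertases on rabbit erythrocytes under C5 blockade and develop lysis afterward.

2. I will run time courses with and without Salp20 at 6.25 µg/mL of undiluted serum. I will score when controls reach background, near 30 and 40 minutes unblocked and 50 and 60 minutes blocked.

3. I will divide mean lysis by that of matching pooled normal serum in the same run. Each condition's cutoff will be the healthy donor mean ratio plus three standard deviations. Healthy people can carry inhibited activity, so I will check for outliers.

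4. I will assign dependent for activity only with properdin, independent for activity either way, and inhibited for activity only without it.

5. I will confirm using purified immunoglobulin in depleted and normal serum, comparing magnitudes because inhibited antibodies may act weakly in the latter.

6. I will titrate properdin during ELISA assembly at zero, 0.5, 1, 2 and 4 µg/mL, extending higher to bracket half-maximal inhibition (IC50). After subtracting C3b-only signals and normalizing to zero properdin, I will fit three-parameter logistic curves and compare IC50 values and confidence intervals with functionally typed references. Inhibited antibodies should have lower values, but no threshold is validated, so function settles ambiguous cases.

Inhibited sera will form their own group. I will tell the lead that unmasking has not been shown in treated patients and that its clinical importance is unknown.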